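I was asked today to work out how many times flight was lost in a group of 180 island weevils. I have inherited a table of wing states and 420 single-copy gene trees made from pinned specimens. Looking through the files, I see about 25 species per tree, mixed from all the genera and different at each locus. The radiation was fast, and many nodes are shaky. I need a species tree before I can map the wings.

Ordinarily I would map the trait onto a hybrid weighted ASTRAL tree, but that method can be less accurate than plain ASTRAL-III once scattered absences approach 80%. My figure is 1 − 25/180, or about 86%, well beyond the 20–60% range where weighting pays. A wrongly broken-up flightless clade could turn one loss into several.

I will first chart presence by genus to verify my impression, because clade-bound loci would send me to support-weighted ASTRID. Assuming the gaps really are dispersed, I will estimate trees with Asteroid, unweighted ASTER and ASTRAL-III from the original files, without recalculating supports. Asteroid gives my working tree, as it is usually the strongest of those three. If cleanup leaves fewer than 18 weevils per locus, ASTRAL-III becomes suspect too, and I will let it search Asteroid's splits.

Then I will reconstruct wing states on each topology and report the range of losses, identifying those that hinge on contested clades. The 80% guide is only thinly supported, so if the counts diverge, I will compare methods on simulated genes carrying these same gaps.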